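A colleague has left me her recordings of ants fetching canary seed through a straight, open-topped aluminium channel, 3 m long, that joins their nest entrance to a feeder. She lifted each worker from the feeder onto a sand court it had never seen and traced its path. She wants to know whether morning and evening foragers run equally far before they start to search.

Most people would end each run at its first sharp turn, and here I agree. That rule misleads when the outward journey had a bend, because the turn may then begin the next leg, even on unscented, unfamiliar ground. Her channel is straight from entrance to feeder, so no next leg exists. I'll take the first turn beyond 60° that holds for at least 20 cm as the beginning of search, measure how far it lies from release, and compare those distances between the morning and evening groups.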